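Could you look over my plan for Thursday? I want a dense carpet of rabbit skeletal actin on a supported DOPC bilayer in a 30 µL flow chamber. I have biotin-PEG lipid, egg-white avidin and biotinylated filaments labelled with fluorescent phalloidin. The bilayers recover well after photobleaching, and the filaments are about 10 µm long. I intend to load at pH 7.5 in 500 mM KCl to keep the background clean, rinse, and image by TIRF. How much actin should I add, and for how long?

Change the loading buffer to 50 mM KCl first, because that matters more than the dose. At pH 7.5, avidin is positive and actin is negative, and their attraction brings filaments close enough for biotin to enter its pocket. High salt screens that attraction. Expect dense coverage within minutes at 50 mM but very little at 1 M, so 500 mM risks a sparse carpet.

If you need high salt, use neutravidin, which works at either extreme. Native streptavidin also suits 0.5–1 M KCl, because it is acidic and salt screens its repulsion of actin.

Here is the plan for Thursday.

1. Make bilayers with about 0.1 mol% biotin-PEG lipid, saturate them with avidin, and rinse out the excess.
2. Use phalloidin-stabilised filaments with one monomer in six biotinylated. Add them through a cut tip to give 10–100 nM actin in the chamber, since concentrated additions tend to clump.
3. Wait about ten minutes and repeat until density levels off, usually after two to five additions.
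4. Rinse with 150–300 µL of loading buffer.
5. Look for stationary lines in TIRF. Inspect dots in widefield, as they may be waving filaments held at one point. If filaments hover over bare avidin, lower the salt before adding more. Hovering over a dense carpet means it is full.
6. Run a parallel chamber with biotin-blocked avidin, because charge alone may hold filaments down. If it retains many, switch to neutravidin.
7. Confirm that the carpet stays attached in your imaging buffer.

These salt choices rest on mostly qualitative imaging that does not establish biotin specificity, and intermediate concentrations are uncertain. To learn whether 500 mM is usable, compare coverage at 50, 150 and 500 mM, each with a blocked control.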